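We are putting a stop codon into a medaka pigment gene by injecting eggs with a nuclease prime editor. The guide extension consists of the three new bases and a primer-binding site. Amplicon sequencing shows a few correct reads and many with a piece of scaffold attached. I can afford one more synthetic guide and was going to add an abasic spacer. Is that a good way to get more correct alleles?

Spend the money on a pegRNA with about 13 nt of homology template between scaffold and insert template, complementary to the PAM-containing strand just downstream of the cut. In zebrafish embryos, such an arm gives severalfold more exact insertions, probably by aligning the second junction. An abasic spacer curbs scaffold copying there without detectably adding correct alleles, although it helps in human cells. The evidence spans few loci and may not carry over to medaka, so sequence about ten embryos per guide and compare exact reads divided by all reads.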